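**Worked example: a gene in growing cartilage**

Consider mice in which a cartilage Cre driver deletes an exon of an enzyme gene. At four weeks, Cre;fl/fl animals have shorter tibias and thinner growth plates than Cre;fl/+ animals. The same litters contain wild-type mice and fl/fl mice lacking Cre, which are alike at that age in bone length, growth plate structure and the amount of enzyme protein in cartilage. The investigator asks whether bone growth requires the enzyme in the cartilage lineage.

A conditional cross can mislead when the loxP insertions damage the gene before any recombination. Homozygotes then have a body-wide deficiency that passes for a local one. The possibility remains open until animals with two floxed copies and no Cre have been examined for protein and phenotype.

Here those animals are in the same litters, and their cartilage matches wild type on both counts at the relevant age. The unrecombined allele works, and the standard analysis applies.

Measure tibial length and growth plate height blind to genotype. Compare Cre;fl/fl with Cre;fl/+, so that both groups carry the driver, treating each mouse as one observation and accounting for sex and litter. Confirm that the enzyme is lost from mutant cartilage, and use a reporter to establish which cells have recombined. Cartilage drivers commonly label some bone-forming cells too, and the wording of the conclusion should reflect the map.

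The shortening can then be attributed to deletion, and the investigator may report that normal growth requires the enzyme in the recombined lineage.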